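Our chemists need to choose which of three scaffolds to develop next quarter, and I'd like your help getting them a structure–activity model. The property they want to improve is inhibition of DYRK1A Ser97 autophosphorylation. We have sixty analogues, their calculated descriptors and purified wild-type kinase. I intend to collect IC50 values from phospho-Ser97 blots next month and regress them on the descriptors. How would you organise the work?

The natural first move is to dephosphorylate your stock and titrate compounds, but that leaves nothing to model, because Ser97 reacts during folding and stays essentially bare afterwards. Fix the enzyme first. Produce Y319E or Y319D in E. coli at 6 °C and keep it cold throughout purification. Low temperature leaves Ser97 unmodified, and the substitution imitates the activation-loop phosphate it seems to need. Chilling wild type gives no response, while the corresponding Tyr321 mutants aggregate. Establish that ATP increases p-Ser97, then collect IC50 values. Before committing to a scaffold, test it during wild-type translation.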